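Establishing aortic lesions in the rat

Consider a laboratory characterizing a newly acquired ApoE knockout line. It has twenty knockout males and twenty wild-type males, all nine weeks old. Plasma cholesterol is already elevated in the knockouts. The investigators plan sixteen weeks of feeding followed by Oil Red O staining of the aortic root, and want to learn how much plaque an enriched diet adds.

The first requirement is a diet the knockouts can survive. Rats resist plaque, which makes the Paigen formula of about 21% fat, 1.25% cholesterol and 0.5% cholic acid attractive. Wild-type animals tolerate it for months, yet an entire knockout group can die abruptly within a fortnight. Poor lipoprotein clearance probably causes lipid overload, with pulmonary edema the apparent cause of death.

Chow suffices when mild root lesions will answer the question. To add disease, pilot a milder formula, such as one with 15% fat, in a few knockouts for at least four weeks. Observe respiration and activity twice daily, and assay lipids before feeding, near day five and weekly. Withdraw the diet if lipids keep rising sharply, euthanize rats struggling to breathe, and reject any formula that produces edema or emboli.

Retain chow groups of both genotypes. For each rat, average 100 × stained plaque area / root area over ten sections about 180 µm apart, then compare diet-fed with chow-fed knockouts.

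Experience varies between laboratories and no safe fat level is established, so verify survival locally.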